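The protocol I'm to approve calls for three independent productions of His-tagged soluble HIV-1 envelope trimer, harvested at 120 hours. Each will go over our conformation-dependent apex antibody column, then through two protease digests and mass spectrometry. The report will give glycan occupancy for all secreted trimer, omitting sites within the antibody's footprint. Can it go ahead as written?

The report promises to cover more than the procedure collects. That matters whenever the uncollected members have something in common, because their trait fades from the result. I remember that cultured intestine sheds its villi into the medium, and that harvesting only the remaining tissue can miss a gene response entirely, despite good RNA yields.

Our equivalent of that medium is the column flow-through. If it holds the less glycosylated trimers, all three productions could agree on a falsely low vacancy. Omitting the footprint won't protect us, since the antibody keeps or rejects whole molecules. Folding defects might link distant vacancies to weak binding, though that remains unproven.

This kind of purification can overestimate occupancy by about 20 percentage points or more well outside the epitope, so I'll amend the protocol. Half of each harvest will go through nickel capture and size exclusion, with a native gel to confirm trimer. We'll process both halves identically, weigh each site's difference against production variation, and reserve the heading "secreted trimer" for the tag-purified results.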